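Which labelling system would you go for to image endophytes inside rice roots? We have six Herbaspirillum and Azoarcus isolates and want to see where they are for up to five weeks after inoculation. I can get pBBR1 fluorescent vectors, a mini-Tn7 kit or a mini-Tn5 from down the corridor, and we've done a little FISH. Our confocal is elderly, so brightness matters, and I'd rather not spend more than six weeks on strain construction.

I'd use mini-Tn7 with a bright GFP, such as sfGFP, under a strong constitutive promoter. It stays put for five weeks without antibiotics, whereas pBBR1 is brighter but may be lost.

Check antibiotic sensitivities, then mate all six in parallel, allowing three to four weeks including PCR confirmation at glmS and growth comparisons. Test brightness in roots on your confocal early, alongside uninoculated controls, because rice walls autofluoresce.

For any isolate that is untagged or too dim by week three, use mini-Tn5 and pick bright clones that still colonise normally. Keep pBBR1 for the first few days of imaging, and FISH for confirming late samples.

Cut fresh sections to see inside older roots, and air them before imaging, since GFP needs oxygen to mature.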